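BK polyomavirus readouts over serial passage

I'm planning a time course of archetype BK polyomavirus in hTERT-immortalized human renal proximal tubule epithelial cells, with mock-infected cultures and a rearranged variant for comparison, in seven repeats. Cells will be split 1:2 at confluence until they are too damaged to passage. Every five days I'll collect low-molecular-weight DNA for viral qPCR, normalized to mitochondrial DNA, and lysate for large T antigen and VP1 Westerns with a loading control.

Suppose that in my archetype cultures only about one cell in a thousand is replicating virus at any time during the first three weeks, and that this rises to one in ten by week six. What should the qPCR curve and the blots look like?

Both readouts average over the culture, but their sensitivities differ greatly. At a rough 10,000 to 100,000 genomes per replicating cell, one cell in a thousand contributes 10 to 100 copies per cell overall, which qPCR detects easily. The same cell's proteins are diluted a thousandfold with uninfected lysate, putting them near or below a typical Western's limit.

The mitochondrial denominator could shift as infection damages cells. However, even complete loss of mitochondrial DNA from a tenth of the cells would inflate the ratio by only about 11%, and a twofold drift with confluence would be small beside a hundredfold rise. It matters more in heavily damaged cultures of the rearranged variant. Residual inoculum could also raise the earliest points, but medium changes and splitting will progressively remove it.

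Telomerase immortalization might influence how many cells support replication, but you have specified those fractions. It would have to alter yield per replicating cell drastically over time to change the curve, which is unlikely in cells that generally retain p53 and Rb control.

Expect a clearly positive, roughly level qPCR signal for three weeks, perhaps after an initial fall as inoculum clears, followed by a rise of about two logs by week six. That plateau represents replication keeping pace with dilution. The blots should be blank or very faint early, then clearly positive by week six, with abundant VP1 probably appearing before large T antigen. Early blank lanes therefore would not demonstrate latency. Mock cultures should stay negative, and the rearranged variant should rise much sooner on both readouts.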